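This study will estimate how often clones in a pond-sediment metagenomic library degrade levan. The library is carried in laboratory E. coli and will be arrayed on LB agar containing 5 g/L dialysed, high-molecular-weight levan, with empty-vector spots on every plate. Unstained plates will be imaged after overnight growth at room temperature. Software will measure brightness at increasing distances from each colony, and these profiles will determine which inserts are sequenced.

Flag departures from background in both directions, treating turbid zones and clear zones alike as candidate hits. Partial hydrolysis by an endo-levanase can increase cloudiness, so a threshold that detects only clearing could exclude highly active clones and understate their frequency.

The two zone types will be recorded separately. Brightness will not be averaged across a halo, because a clear interior and turbid surround could cancel.

Candidates will be verified using plugs taken under the colony, within each zone, at its perimeter and at a distance. Plugs will be melted at 100°C, and 0.5 µL portions analysed by silica thin-layer chromatography with levan, fructose, sucrose, 1-kestose and nystose standards. An oligosaccharide ladder absent from distant and empty-vector samples will be taken as support for endo-cleavage. Fructose-only or doubtful profiles will receive a liquid time course. Only verified degraders will enter the frequency estimate and be sequenced.

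Because little is known about how appearance varies among enzymes and levans, a pilot plate, including unchanged spots, will be checked chromatographically before thresholds are fixed.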